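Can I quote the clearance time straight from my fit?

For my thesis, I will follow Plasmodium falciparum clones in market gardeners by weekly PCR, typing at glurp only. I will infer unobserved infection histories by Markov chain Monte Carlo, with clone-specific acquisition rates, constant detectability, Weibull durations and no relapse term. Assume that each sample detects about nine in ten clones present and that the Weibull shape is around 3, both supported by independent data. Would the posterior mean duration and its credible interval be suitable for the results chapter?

Best answer: Yes, under those conditions they would.

There is a known problem in a neighbouring case. When simulated Plasmodium vivax cohorts are typed at one locus, the version of this model with a constant relapse rate and detectability underestimates how long blood infections last and how long relapses take to arrive. Even the relapse-free falciparum version runs short when detectability is low or durations vary widely, meaning a small Weibull shape. People in those positions should simulate their design with known durations, including longer ones, and refit. If the answers fall short, their own estimates become probable lower bounds.

Your details put you outside those cases. Falciparum has no dormant liver stage and does not relapse. Finding nine clones in ten is good detectability, and a shape near 3 means that durations cluster fairly closely around their mean. With good detection and a shape that is not small, the relapse-free model recovers simulated falciparum durations.

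Put the posterior mean and its credible interval in your chapter as planned.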